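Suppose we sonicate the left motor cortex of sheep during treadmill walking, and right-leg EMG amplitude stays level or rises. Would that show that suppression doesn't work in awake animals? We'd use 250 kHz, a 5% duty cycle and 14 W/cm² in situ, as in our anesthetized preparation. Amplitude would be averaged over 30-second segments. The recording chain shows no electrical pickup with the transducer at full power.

Interference from the driver would be most people's first suspect, but your full-power check covers that.

Look instead at where the intensity comes from. You are importing it from a state in which reactions are switched off. Whenever that is done, responses to the treatment itself can appear for the first time, and if they feed into the measured signal, they get mixed up with the intended effect.

Your signal is muscle activity, and the expected suppression is just 4–8%. A few lurches in a segment could cancel or reverse it, so you might reject an effect that is there.

Lurches are likely, too. For reasons not yet established, most conscious sheep shake their heads or move suddenly at your setting, although it causes negligible heating and no histological damage. Titrate every animal first, giving ten-second sonications and turning the intensity down after each reaction until there is none. You will probably end near 5 W/cm², about a third of what you planned, which is enough for detectable suppression. Use video to exclude unrelated movement, and look for a contralateral dip that recovers within about two minutes and is absent from intensity-matched off-target sessions.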